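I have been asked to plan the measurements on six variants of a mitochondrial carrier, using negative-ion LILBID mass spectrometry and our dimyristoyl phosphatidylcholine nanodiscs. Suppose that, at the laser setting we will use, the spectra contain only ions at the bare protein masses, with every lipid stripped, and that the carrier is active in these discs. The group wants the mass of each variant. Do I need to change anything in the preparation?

A hurried recommendation to change lipids would cost me six reconstitutions and sharpen nothing. I would reach for dimyristoyl phosphatidylglycerol if attached lipids were smearing neighboring peaks together, since in negative-ion mode it leaves about half as many on empty-disc scaffolds as our current lipid does.

Here, though, the ions are already bare, so there is no adduct broadening to remove. A switch would also mean rechecking activity and oligomeric state. I will keep the phosphatidylcholine discs, hold the laser setting steady, and read off the masses as usual.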